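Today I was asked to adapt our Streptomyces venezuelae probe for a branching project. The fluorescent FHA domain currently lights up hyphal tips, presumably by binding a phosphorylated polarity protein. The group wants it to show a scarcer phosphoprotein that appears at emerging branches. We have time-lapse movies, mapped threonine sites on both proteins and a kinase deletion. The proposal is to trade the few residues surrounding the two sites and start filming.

A quick movie of the edited strain could credit the scarce protein with fluorescence that still belongs to the polarity protein. Trading local residues, pThr+3 included, need not detach a probe from one whole protein or attach it to another. I need to learn what holds it at tips.

I'll begin with an alanine substitution at each threonine, measuring tip signal against cytoplasm. I must check hyphal shape in our filming medium, since malformed tips would muddy that comparison. If removing one site erases everything, the other protein could still be phosphorylated.

The difference in abundance bothers me. One plentiful, exposed or slowly dephosphorylated site could account for most of what any probe can reach. I'll express FHA domains with contrasting peptide preferences, and suspect this if they converge on one substrate.

The proposed trade, spanning −2 to +3, stays in as a measure of the motif's contribution, provided both products remain phosphorylated.

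My main job is finding any second contact. I'll predict complexes with both intact phosphoproteins and compare their interfaces and predicted aligned errors, since overall confidence may not separate them. I want a patch used only by the true recruiter, wherever it meets the domain.

Then I'll change a couple of residues on that patch, a couple on the facing probe surface, and both sets together. A homolog that doesn't localize can suggest probe substitutions. Reduced signal from each side would be encouraging, once I've excluded altered phosphorylation, lower probe levels and bright aggregates.

Only then will I try moving patch and motif together, or screening other domains, in a strain without the original site. Branch signal counts only if it needs the kinase and the new threonine. Because we want normal branching, I'll then put the original site back and look again.

I'll tell the group that these ideas come from sparse streptococcal evidence, with no binding constants or demonstrated switch. Our controls must establish whether they apply in hyphae.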